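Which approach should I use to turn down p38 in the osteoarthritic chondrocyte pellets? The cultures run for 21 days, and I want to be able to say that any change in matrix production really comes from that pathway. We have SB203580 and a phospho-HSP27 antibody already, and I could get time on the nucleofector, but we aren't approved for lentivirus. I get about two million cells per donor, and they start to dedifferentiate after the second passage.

I'd use SB203580 for the full 21 days and confirm the result with a chemically unrelated p38 inhibitor, such as BIRB 796 at 0.1 to 0.5 µM. Agreement between the two is your best practical evidence, since siRNA is unlikely to last three weeks and CRISPR clones need too much expansion.

Pilot SB203580 at 0.3, 1 and 3 µM, and choose the lowest dose that suppresses phospho-HSP27 in pellets after 30 minutes with 1 ng/ml IL-1β. Avoid 10 µM, where off-target effects, including on TGF-β receptors, could alter matrix production. Replace drug every two days, keep DMSO at 0.1% throughout, and check inhibition just before feeding around days 7 and 21. If phospho-HSP27 persists then, blot for total MK2, p38's direct substrate, before raising the dose, since other kinases can also phosphorylate HSP27. Loss of the upper, activated MK2 band seen in vehicle pellets indicates that the drug is still working.

At 200,000 cells per pellet, you have ten per donor, enough for vehicle and both inhibitors in triplicate. One passage should supply extras for blots and histology. Aim for five or six donors, and measure GAG per DNA. Save the spent medium too, because released GAG helps distinguish greater production from better retention.

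For genetic evidence, nucleofect Cas9 ribonucleoprotein against MAPK14 into first-passage cells, alongside a control guide. Pellet the pool after two or three days without cloning, and confirm p38α loss by blot. The loss is permanent, but optimisation costs cells, so reserve this for two or three donors once the inhibitors show an effect.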